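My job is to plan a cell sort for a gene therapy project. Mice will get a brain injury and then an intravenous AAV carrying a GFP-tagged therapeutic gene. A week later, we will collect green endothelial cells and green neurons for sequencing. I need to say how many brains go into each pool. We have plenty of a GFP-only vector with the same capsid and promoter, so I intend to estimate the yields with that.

On reflection, that would give me yields for the wrong vector. A week after stroke and intravenous PHP.eB in mice, endothelium makes up about half the labeled cells with GFP alone and about 1% with NeuroD1-GFP, despite a shared promoter. Should our pair behave similarly, I would overestimate the endothelial share some fiftyfold and have almost nothing to sequence.

If injury holds the vector in vessel walls and a cargo can help it cross, I would need both injury and cargo in the pilot to see that. The labeling depends on both in any case.

So I need about three injured mice per vector, at the dose, route and timing of the real experiment, plus healthy reporter mice to show what the injury adds. On day 7, I will stain matched lesion regions for GFP, CD31, NeuN and the cargo, and count the endothelial and neuronal shares of green cells. Those counts should give a starting pool size for each vector. I will order the main cohort once cytometry confirms the therapeutic vector's own yield.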